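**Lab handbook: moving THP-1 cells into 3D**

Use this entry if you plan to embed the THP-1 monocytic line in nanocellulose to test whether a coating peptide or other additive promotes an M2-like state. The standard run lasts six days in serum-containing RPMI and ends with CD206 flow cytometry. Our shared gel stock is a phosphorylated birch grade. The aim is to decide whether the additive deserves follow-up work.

A hasty result could credit the additive with CD206 that the scaffold induced. Phosphorylated nanocellulose alone turns most primary human monocytes positive in serum-free culture. Whether it does so in cell lines or with serum is an open question, so find out first.

1. Set up gel with no additive or cytokines, because this reveals the scaffold's contribution.
2. Run untreated plastic from the same passage to establish the baseline.
3. Include plastic with cytokines, using an induction protocol that works for your THP-1 stock, to show that the cells can express CD206.
4. Add unmodified gel as a possible alternative, since it leaves CD206 at baseline in primary monocytes.
5. On day six, digest each gel with 100 µL of 5 mg/mL cellulase for one hour at 37 °C. Count live cells as well as CD206, because a high percentage among few survivors can mislead.
6. Repeat for every new lot, as solids content and impurities haven't been ruled out as contributors.

If the stock gel raises CD206 alone, test the additive in a gel that stays at baseline. Follow up only additives that beat their matching gel-only wells.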